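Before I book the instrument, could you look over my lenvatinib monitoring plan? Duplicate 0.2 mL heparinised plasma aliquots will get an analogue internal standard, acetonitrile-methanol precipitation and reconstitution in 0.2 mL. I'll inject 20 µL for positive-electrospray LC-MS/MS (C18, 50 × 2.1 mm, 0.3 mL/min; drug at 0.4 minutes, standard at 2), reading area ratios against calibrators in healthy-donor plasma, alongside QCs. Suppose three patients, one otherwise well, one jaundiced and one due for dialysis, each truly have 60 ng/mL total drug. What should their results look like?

Calibration in healthy-donor plasma assumes that patient extracts affect ionisation as donor extracts do, or that the internal standard experiences any difference equally. The retention times put both assumptions in doubt. A 50 × 2.1 mm column holds roughly 0.10 to 0.12 mL of mobile phase, giving a dead time of about 0.35 to 0.4 minutes at 0.3 mL/min. Lenvatinib at 0.4 minutes is therefore essentially unretained.

Precipitation removes protein but leaves salts and polar metabolites, which reach the source in that same solvent front, here from the equivalent of up to 20 µL of plasma. Before dialysis, plasma carries several times the usual urea and creatinine, along with many other retained solutes. Jaundiced plasma carries extra bilirubin conjugates and bile acids, although how much of these elutes early depends on the mobile phase. The analogue arrives at 2 minutes in different surroundings, so it cannot correct suppression at the front.

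A response difference of only about 15% from donor plasma would exceed the usual accuracy allowance, and differences of tens of percent are plausible under these conditions. For illustration, 40% additional suppression of the drug alone would turn 60 ng/mL into 36. QCs made in donor plasma would still pass, because they share the calibrators' matrix.

The three results are therefore unlikely to agree. The otherwise well patient should read nearest 60 ng/mL, the predialysis patient will probably read falsely low, and the jaundiced patient may also read low, though less predictably. The actual sizes need testing, and enhancement or suppression of the standard could reverse the direction. Before running patients, start with a weaker mobile phase and compatible reconstitution solvent to retain lenvatinib for at least three dead times, and use a co-eluting isotope-labelled standard. Then confirm accuracy at 60 ng/mL in individual healthy, icteric and uraemic plasmas, adding solid-phase extraction if bias persists.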